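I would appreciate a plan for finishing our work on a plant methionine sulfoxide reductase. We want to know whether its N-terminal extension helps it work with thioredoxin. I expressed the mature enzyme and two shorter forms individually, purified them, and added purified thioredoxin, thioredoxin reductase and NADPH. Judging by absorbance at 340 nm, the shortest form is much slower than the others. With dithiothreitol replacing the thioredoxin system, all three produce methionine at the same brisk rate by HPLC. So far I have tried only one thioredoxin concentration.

You can answer this with conventional kinetics on your separately purified proteins.

Truncations need to be co-expressed with a partner when they may depend on it to stay unaggregated during production, since adding it later can fail to revive them. Your dithiothreitol result settles that question. The shortest form turns over normally without thioredoxin, so it is a functional enzyme, and the difference lies in how thioredoxin recycles it.

1. Determine the concentrations of all three forms by the same method, and assay equal amounts at one pH and temperature.
2. Choose a methionine sulfoxide concentration that saturates each form. Confirm that doubling it leaves the rate unchanged.
3. Vary thioredoxin widely, aiming for about one fifth to five times its apparent Km for each form. Spend most of your effort here, because your single concentration cannot separate a need for more thioredoxin from a lower maximum rate.
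4. Double the thioredoxin reductase at both ends of that range. If the rate rises, add more until the coupling system no longer limits it.
5. Run blanks without your enzyme and without sulfoxide, and correct for background NADPH oxidation.
6. Convert the initial slopes to rates using the path length and an extinction coefficient of 6,220 per molar per centimeter.
7. Fit v/[E] = kcat[T]/(Km + [T]), where [T] is the thioredoxin concentration. If a curve never bends, report only its initial slope, kcat/Km.
8. Repeat with fresh preparations, and express each constant relative to that of the mature enzyme.

A lower kcat/Km with an unchanged kcat would mean that the extension helps the enzyme use dilute thioredoxin. A lower kcat would suggest that a recycling step stays slow even when thioredoxin is plentiful. Either would support a role for the extension in thioredoxin-driven turnover in vitro.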